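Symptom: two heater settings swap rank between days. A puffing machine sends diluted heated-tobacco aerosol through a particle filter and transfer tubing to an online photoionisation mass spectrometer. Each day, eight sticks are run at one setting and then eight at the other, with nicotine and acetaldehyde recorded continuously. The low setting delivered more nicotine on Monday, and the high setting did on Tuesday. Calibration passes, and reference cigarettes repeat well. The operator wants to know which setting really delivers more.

Likely cause: check whether the winner each day was simply run first. Condensate collecting upstream of the detector can take up nicotine and release it slowly, making each stick's peak smaller and later. Dropping the opening sticks as warm-up then discards the best data. Cigarettes may not show this behaviour, so they cannot clear the inlet.

Remedy:

1. Fit short, clean tubing and a new filter. Dilute enough to keep the filter flowing, and log that flow, but keep nicotine's tail above your quantification limit.

2. Run at least ten sticks at each setting, cleaning between settings. Plot yield and lag against stick number, where lag is nicotine's peak time minus acetaldehyde's. Evidence for the drift is narrow, so establish its onset on this instrument.

3. Obtain yields from Y = Q × ∫(C − background) dt. Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Integrate through the tail, since peak concentration gives only an upper limit.

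4. Most importantly, retain only the unbroken series from stick one in which nicotine still arrives with acetaldehyde and yield holds. Try three or four. One untested stopping rule is a lag increase greater than one measurement interval, or a yield loss greater than twice the standard deviation of replicate first sticks.

5. Repeat the comparison as several short runs per setting, each on a cleaned path with a new filter. Average within runs, then report the mean and spread across runs and your stopping rule.

6. Confirm that cleaning restores peak size and timing, and look for carryover with air-only puffs. Compare against pads analysed by chromatography, because even new filters can catch nicotine in droplets.

A hot detector does not protect upstream tubing, and heating the whole path needs verification. If both pilots show stable timing and recovery, longer runs are acceptable and the reversal needs another explanation.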